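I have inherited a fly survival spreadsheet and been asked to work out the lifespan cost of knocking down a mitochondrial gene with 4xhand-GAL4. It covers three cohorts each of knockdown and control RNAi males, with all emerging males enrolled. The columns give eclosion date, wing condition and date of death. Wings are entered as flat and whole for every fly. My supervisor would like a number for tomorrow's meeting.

Does anything need repeating first? With this driver, Stim or Orai knockdown damages wings, probably via the wing hearts, and that inflates the lifespan deficit unless all groups are clipped at eclosion. Here, though, the wings are normal in both genotypes, and nobody selected flies for appearance. There is no wing damage to account for, so I can use the data as they stand. I will draw Kaplan–Meier curves, take control median minus knockdown median for each cohort, and present the deficits with their spread.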